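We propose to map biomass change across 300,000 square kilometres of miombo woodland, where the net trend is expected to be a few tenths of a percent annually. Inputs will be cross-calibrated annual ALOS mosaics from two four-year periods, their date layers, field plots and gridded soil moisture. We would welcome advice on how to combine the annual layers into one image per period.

My concern is that a small trend is being sought in data patched together from separate visits. Differences between visits then masquerade as differences between places, and once a supplier has processed the patches, the original cause may no longer predict the error.

Here, wetter early paths will typically suggest loss, and wetter late paths gain. An offset of 0.5 dB over eight years amounts to 1.5% annually in backscatter, enough to bury your trend. Plain averaging only dilutes it.

Your soil moisture grids may not help much. Mosaic stripes can follow moisture only weakly, probably partly owing to the provider's own adjustments. I suggest writing in a screen instead. Calculate change for each of the 16 early–late pairs, and use the date layers to separate path combinations. In overlapping windows at least three or four paths wide, flag combinations whose change statistics lie outside the local 10th–90th percentiles. Drop an area from a pair when most of its windows flag it. Build each composite with years weighted by their remaining pairs, and confirm that path edges fade while known clearings persist.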